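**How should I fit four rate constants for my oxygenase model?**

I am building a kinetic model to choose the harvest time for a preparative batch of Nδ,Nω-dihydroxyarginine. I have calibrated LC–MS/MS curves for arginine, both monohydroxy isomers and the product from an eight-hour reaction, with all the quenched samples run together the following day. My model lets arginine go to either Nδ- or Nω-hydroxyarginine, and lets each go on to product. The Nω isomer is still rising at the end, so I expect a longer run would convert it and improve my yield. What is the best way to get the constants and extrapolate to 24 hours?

**Best answer:** Test your arrows before fitting them. Your model makes dihydroxyarginine a permanent endpoint, so it will always favor waiting. In fact, that compound can fall back to monohydroxyarginine with no enzyme present. The late Nω isomer could be product you have already lost, either in the reactor or overnight in the vials. A reaction without enzyme would look clean in both cases, having made no product to lose.

Here is what I would do.

1. Collect a new time course, including the opening minutes. Quench, remove protein and measure each point straight away with consistent timing. Verify your isomer-specific fragments against standards in case of coelution.
2. Most importantly, let those same samples sit at room temperature, and remeasure them several hours, one day and one week later. Include an internal standard so that evaporation and drift cannot pass for growth.
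3. Plot every species against storage time. If one climbs while the product, D, drops, your model needs a nonenzymatic path to it.
4. Get a first-order decay constant from D(t) = D₀exp(−kt). For each isomer, work out f = amount gained ÷ D lost.
5. Evaluate f·k·∫D dt over the reaction and handling time. If it roughly matches the fresh Nω concentration, you have no need yet for a direct arginine-to-Nω term. If it falls well short, look for another source.
6. Start separate reactions from each isomer to learn which the enzyme accepts, and see whether Nω appears only after D.

Now fit the supported enzymatic steps, adding −kD to the product equation and +f·k·D to each isomer's equation. The best harvest may turn out to be earlier than you expected.

Evidence for this breakdown route is still modest, and direct Nω hydroxylation does occur in enzymes such as nitric oxide synthase. Your k also comes from quenched liquid and may differ in the reactor, so verify the predicted harvest time on a small batch.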